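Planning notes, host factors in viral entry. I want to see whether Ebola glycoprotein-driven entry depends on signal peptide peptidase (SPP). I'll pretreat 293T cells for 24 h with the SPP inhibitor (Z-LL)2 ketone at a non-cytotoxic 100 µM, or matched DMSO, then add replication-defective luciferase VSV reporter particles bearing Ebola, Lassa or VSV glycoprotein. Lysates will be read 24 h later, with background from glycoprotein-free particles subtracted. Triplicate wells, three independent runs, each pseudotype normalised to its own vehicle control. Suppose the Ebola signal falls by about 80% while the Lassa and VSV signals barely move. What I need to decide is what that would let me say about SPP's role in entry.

What does my luciferase signal actually respond to? It needs uptake, glycoprotein priming, fusion and then expression by the VSV machinery. General toxicity or reporter inhibition would have to spare two particles with the same core while cutting the third fivefold, so the steady Lassa and VSV signals let me dismiss those. The affected step is very probably particular to Ebola glycoprotein-driven entry.

But what distinguishes that route? Ebola glycoprotein must be trimmed by the endosomal cysteine proteases cathepsins B and L before it binds NPC1, whereas Lassa and VSV glycoproteins don't need them. My inhibitor consists of two Z-Leu-Leu arms flanking a ketone. That is the kind of structure papain-family proteases accept, with leucine suiting their S2 pocket and the ketone available to the catalytic cysteine. I would need substantial cathepsin inhibition to lose 80% of entry, and at 100 µM for 24 hours, well above what SPP inhibition usually requires, I think that is likely. Being non-cytotoxic says nothing about this selectivity.

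If SPP played no part at all, I could therefore see exactly this pattern, with Ebola falling and both controls unchanged. My controls cannot separate the explanations because neither depends on cathepsins.

I could say that (Z-LL)2 ketone selectively inhibits Ebola glycoprotein-driven entry, but not that SPP is required, and my leading explanation would be off-target cathepsin inhibition. To decide, I would measure cathepsin B and L activity in treated cells and test the compound on the purified enzymes, with E-64d as a positive control. I would then knock out or deplete SPP (HM13), with rescue by wild-type and catalytically inactive protein. If entry survives SPP loss and the compound still blocks it, the effect is off-target. Only a rescuable entry defect after SPP loss would support a role for SPP.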